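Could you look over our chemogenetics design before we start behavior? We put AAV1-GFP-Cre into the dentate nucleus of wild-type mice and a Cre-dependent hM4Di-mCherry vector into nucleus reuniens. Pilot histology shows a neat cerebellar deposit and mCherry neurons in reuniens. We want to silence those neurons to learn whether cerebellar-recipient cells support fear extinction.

You could be silencing parabrachial-recipient cells. Even neat deposits can infect the parabrachial nucleus, probably via the superior cerebellar peduncle, and it projects to reuniens. Evidence is limited, so check your pilots first.

Follow the peduncle forward and image GFP throughout the ipsilateral parabrachial nucleus, using identical settings for the deposit and ventrolateral thalamus. Deposit-like brightness suggests direct infection, whereas faint nuclei suggest transsynaptic transfer. Exclude substantially infected animals and record trace infection. Call these neurons cerebellar-recipient only after excluding that route and confirming dentate input by retrograde tracing from reuniens.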